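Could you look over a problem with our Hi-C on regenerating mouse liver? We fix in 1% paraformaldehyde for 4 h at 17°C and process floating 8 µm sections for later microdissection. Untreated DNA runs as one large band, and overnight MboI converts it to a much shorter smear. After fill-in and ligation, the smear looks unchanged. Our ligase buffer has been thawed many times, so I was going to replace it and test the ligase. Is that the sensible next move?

Yes, start there. With floating tissue I would first consider thickness, since MboI cuts poorly in liver sections above roughly 10 µm and leaves few ends to join. Yours are 8 µm, and the gel shows that MboI itself is cutting. Keep your sectioning as it is and troubleshoot the ligation in the normal way.

1. Test the ligase on blunt-cut control DNA with old and fresh buffer. ATP deteriorates with repeated thawing. If both reactions fail, replace the enzyme.
2. If both work, check the Klenow and nucleotides, because partly filled ends ligate badly. Also confirm that the SDS was properly quenched and washed out.
3. Repeat on spare sections with fresh reagents, allowing 2 h at 37°C for biotin fill-in and 8 h at 25°C for ligation.
4. Reverse the crosslinks and run the product beside a control without ligase. Successful joining will return the smear to a sharp band near the top of the gel.

Once that band appears, proceed to staining and microdissection, and freeze the new buffer in single-use aliquots.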